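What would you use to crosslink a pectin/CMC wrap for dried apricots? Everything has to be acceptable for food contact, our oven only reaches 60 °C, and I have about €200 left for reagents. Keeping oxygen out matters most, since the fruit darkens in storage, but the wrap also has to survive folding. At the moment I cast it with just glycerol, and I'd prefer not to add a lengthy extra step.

I'd use food-grade calcium propionate (or acetate), stirred into the casting solution. It needs no heat cure or extra step and will cost a fraction of your budget. Calcium chloride lowers the pH, whereas these salts raise it and can give a better oxygen barrier, probably because more carboxyl groups are ionised to bind calcium. Calcium works best with low-methoxyl pectin, so buy some if yours is high-methoxyl.

For 100 mL, start with 1.5 g pectin, 0.5 g CMC and 0.5 g glycerol. Dissolve 25 mg calcium propionate in 10 mL of the water and add it dropwise at 60 °C with fast stirring. Cast warm and dry at 40 to 45 °C. Try levels from 13 to 175 mg alongside, keeping the highest that pours smoothly and survives repeated folding.

The advantage over chloride doesn't always hold, so compare oxygen transmission at equal thickness and calcium (20 mg chloride dihydrate per 25 mg propionate).

The alternatives depend on what you find:

- Calcium lactate is the better choice if you notice any off-taste, at about 1.7 times the propionate mass.
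- A one-minute dip of the dried film in 2% calcium chloride gives more water resistance, but needs a rinse and redrying and makes folds more brittle.
- Replacing half the glycerol with sorbitol usually improves the oxygen barrier, at some cost in flexibility.

Skip citric acid, which needs curing well above 60 °C to crosslink effectively.

Glycerol and moisture from the fruit will weaken the barrier and may shrink the gain, so test folded film at around 65% humidity. Store the apricots cool too, since some of their browning needs no oxygen.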